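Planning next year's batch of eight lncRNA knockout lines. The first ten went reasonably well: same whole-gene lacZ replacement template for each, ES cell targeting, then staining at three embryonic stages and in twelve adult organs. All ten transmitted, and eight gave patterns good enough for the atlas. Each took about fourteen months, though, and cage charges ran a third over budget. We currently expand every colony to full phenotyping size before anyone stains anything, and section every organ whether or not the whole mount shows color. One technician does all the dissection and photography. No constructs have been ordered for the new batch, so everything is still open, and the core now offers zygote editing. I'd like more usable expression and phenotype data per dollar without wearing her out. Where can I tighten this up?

The biggest saving is to stain before you expand. Keep each line at two or three breeding cages, and examine the first available heterozygotes. Crossing carrier males to purchased wild-type females supplies embryos without a large colony. Check homozygote viability in about 30 to 40 intercross offspring, then build full cohorts only where expression, lethality or a strong hypothesis tells you what to measure. Freeze sperm from every line and close the idle colonies.

I would also move to zygote editing, which should save several months by skipping ES cells and chimeras. A lacZ insertion of 3 to 4 kb is much less efficient than a simple deletion, so ask for the core's success rate at that size and pilot two loci. Founders are often mosaic, so verify both junctions and copy number in their offspring. Keep ES targeting for large or stubborn replacements.

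Before ordering, check each candidate by RNA-seq or RT-qPCR, and see whether low abundance explains your two disappointing lines. If their native RNA is plentiful in wild types, suspect the reporters, though the lines can still serve for phenotyping. Weakly expressed genes are better served by a cheap deletion plus in situ hybridization.

Reconsider the single template too, because whole-gene replacement removes DNA elements along with the RNA. Where a locus overlaps enhancers or another gene, insert lacZ with a strong polyadenylation signal near the start instead. Whole-gene replacement usually works and keeps lines comparable with your atlas, but even at a compact locus it can give a good null that fails to stain. Where expression is the priority or a neighbor shares the promoter, keep exon 1 and the first intron, which may hold regulatory or splicing elements, and replace from exon 2. The retained RNA could still function, so add a simple full deletion only where you also need a sure null.

To spare your technician, start two lines every couple of months and screen one embryonic stage, such as E12.5, adding the others when staining or RNA data justify them. Keep all twelve organs as whole mounts, but section only those that show color or are predicted to express. Slice dense organs before staining, since X-gal penetrates poorly. A fixed camera setup and outsourced genotyping will free more of her time.

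Your first ten lines can test that shortcut now: count how often sections revealed something the whole mount missed, and keep routine sectioning for those organs.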